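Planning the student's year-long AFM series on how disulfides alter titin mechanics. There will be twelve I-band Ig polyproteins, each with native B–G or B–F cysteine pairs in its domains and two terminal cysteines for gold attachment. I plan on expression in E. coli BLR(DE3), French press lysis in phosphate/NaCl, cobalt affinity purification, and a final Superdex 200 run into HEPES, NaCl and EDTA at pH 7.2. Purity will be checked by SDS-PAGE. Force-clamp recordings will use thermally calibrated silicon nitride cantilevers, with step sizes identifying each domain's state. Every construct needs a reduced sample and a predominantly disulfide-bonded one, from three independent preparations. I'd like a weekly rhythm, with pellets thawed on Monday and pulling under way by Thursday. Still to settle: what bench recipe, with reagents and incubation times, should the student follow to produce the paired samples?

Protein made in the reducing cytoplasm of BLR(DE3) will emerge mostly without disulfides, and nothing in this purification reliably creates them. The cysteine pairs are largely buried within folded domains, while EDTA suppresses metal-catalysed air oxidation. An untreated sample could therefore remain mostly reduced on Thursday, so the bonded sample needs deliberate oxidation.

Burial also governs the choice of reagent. Is even a small oxidant such as peroxide enough for a pair inside the fold? Size alone cannot answer that. It is an empirical lesson, from a limited range of titin domains, that days of peroxide leave these pairs mostly reduced, while peroxide with copper closes most of them overnight.

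The planned quality checks would not flag a failed oxidation. A purity gel looks just as clean without internal disulfides, and folded domains elute from Superdex in much the same place either way. Even oligomers on a non-reducing gel could mean only that the exposed terminal cysteines had reacted. The student would find out on Thursday, when both samples gave mostly 26 nm steps.

The recipe should therefore include copper from the start. On Monday, exchange the cobalt eluate into HEPES/NaCl free of chelators and reductants. Reserve half as the reduced sample, and give the rest 1 mM CuCl₂ and 0.3% hydrogen peroxide overnight. On Tuesday, add 20 mM TCEP to both for 30–60 minutes on ice to restore the terminal thiols without opening buried bonds, then run Superdex into HEPES, NaCl and EDTA. On each construct's first preparation, choose between oxidation at 4°C and room temperature by the share of 6 or 10 nm steps, and check intact mass for oxidative damage.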